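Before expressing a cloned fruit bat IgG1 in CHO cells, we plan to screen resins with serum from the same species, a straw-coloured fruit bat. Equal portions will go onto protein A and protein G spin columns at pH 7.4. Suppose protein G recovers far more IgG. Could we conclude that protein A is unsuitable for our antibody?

Your screen measures a crowd in order to judge an individual. Low overall capture can mean that everything binds weakly, or that some components bind well and the others hardly at all. Total serum recovery cannot separate these cases, so you might reject a resin that holds IgG1 perfectly well.

You could conclude only that protein G is better for that serum. Flying fox serum also prefers G, yet recombinant black flying fox IgG1 purifies on either resin, perhaps because the preference comes from other subclasses. Your species needs its own check.

Base the choice on the cloned Fc. Align it with human IgG1, and if the protein A contacts at the CH2–CH3 junction are largely conserved, test a little CHO supernatant on that resin, below capacity. Follow the heavy chain, and reject protein A only if substantial intact antibody remains in the flow-through.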